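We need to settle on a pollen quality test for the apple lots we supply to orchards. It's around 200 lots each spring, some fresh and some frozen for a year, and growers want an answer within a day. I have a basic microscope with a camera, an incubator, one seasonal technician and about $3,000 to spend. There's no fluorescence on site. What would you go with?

I'd use in vitro germination, which gives same-day results with your equipment. Simple stains such as Alexander can pass pollen that died in storage.

Let frozen samples warm while sealed, then rehydrate all lots in a humid box for an hour, or good pollen may test poorly. Dust thinly onto 1% agar with 10% sucrose and 25 mg/L boric acid, and incubate for four hours at 22 °C. Photograph two plates per lot and score 200 grains on each, counting tubes longer than the grain's diameter.

Allow about 15 minutes' work per lot. Supplies should cost a few hundred dollars.

Include a frozen aliquot of a good reference lot in every run to catch bad medium. As starting limits, pass lots above 60% and retest those below 40% before rejecting them, suggesting heavier application for those between.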